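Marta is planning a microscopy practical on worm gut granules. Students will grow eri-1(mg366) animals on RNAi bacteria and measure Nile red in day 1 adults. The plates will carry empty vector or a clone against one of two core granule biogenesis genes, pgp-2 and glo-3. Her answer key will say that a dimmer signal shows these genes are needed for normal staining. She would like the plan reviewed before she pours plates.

The usual approach takes an effect in eri-1 as a stronger version of the wild-type effect, which can mislead because some Nile red hits change direction in N2. An unfamiliar screen hit would therefore need a wild-type retest before being given a role.

Marta's only targets, however, are pgp-2 and glo-3. Both are needed to build the granules that hold the dye, and losing either is already known to reduce staining without the eri-1 mutation. She should compare each clone with empty vector as planned and keep her answer key.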